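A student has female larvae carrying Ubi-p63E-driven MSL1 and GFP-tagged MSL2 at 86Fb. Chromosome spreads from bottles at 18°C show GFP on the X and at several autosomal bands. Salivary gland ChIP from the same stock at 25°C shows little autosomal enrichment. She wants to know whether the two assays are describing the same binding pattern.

One usually equates genotype with dose, assuming cooling slows synthesis and loss equally. Nothing guarantees that. At steady state, abundance is synthesis rate s divided by loss constant k, so R = (s18/s25)/(k18/k25). If loss slows more, R exceeds one, and weaker sites may fill.

Ubi-driven MSL1 and MSL2 can indeed rise at 18°C, unlike GAL4/UAS output, though evidence covers one genotype and the mechanism is unknown. Since unsaturated blot signal tracks abundance, estimate R as loading-normalized gland signal at 18°C over that at 25°C. Then compare both assays at one temperature.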